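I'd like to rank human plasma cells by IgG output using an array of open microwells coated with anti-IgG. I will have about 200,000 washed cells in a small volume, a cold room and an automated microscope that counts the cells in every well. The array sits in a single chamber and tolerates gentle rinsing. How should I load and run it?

Most people would worry about two cells landing together, but your microscope lets you exclude those wells. I'm more concerned that your detectors are already active while all the sources share one bath. A marker that drifts and then sticks makes its landing place look like its origin. Lymph nodes do this with a tumour's fluorescent protein, holding it on resident cells that can be mistaken for metastases.

Your coated wells could likewise retain IgG from cells still settling, making silent cells look like modest secretors. This happens in nanovials even on ice. For your array it remains a suspicion.

Chill the cells and add unconjugated anti-IgG, starting at 25 µg/mL, before putting them in the chamber. Let them settle cold, then rinse out free cells and blocker before warming, since leftover blocker would steal real signal. Start with 30 minutes at 37 °C, as saturation would flatten your ranking. Run one pilot array without blocker too. If stray capture during loading matters, blocking should darken the empty wells while sparing the brightest occupied ones.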